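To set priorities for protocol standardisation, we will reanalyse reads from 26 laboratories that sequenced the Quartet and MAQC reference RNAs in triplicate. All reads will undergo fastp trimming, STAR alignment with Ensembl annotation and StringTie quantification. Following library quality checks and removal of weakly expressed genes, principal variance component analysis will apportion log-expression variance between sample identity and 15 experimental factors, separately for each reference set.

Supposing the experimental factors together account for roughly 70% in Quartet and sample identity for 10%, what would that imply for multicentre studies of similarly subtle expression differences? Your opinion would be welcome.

I start with what those percentages compare. The Quartet RNAs come from cell lines of one family, so their biological variance is small, and ordinary technical variation will loom larger than it does against the very different MAQC samples. A sevenfold excess is plausible because library steps do more than their intended jobs. Oligo-dT beads select for tail length and favour the 3′ ends of nicked RNA, ribosomal depletion retains nascent and non-polyadenylated transcripts, cleanup beads select by size, and PCR selects by GC content. Each leaves reproducible, gene-specific offsets.

Could the software be creating the result? Annotation and quantifier affect how intronic and overlapping reads are assigned, so they can interact with enrichment method and strandedness. But one pipeline is applied throughout, and the libraries really do contain different molecules. Reversing 70% against 10% would take a huge change across well-expressed genes. With strandedness set correctly, I would expect another pipeline to move the percentages and perhaps swap close ranks, while leaving the imbalance intact.

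I also wonder how well 26 laboratories can separate 15 factors, since kits bundle several choices together. That could blur the credit given to individual factors, but it matters much less for their combined share.

So I would take the result at face value: when subtle differences are sought in expression values pooled across centres, how the RNA was processed will outweigh which sample it was. A study with cases at one site and controls at another could easily report protocol as biology. Within-site contrasts can still be sound, because consistent offsets largely cancel. I would standardise the leading factors first, probably RNA enrichment and strandedness, balance biological groups within each site and batch, model site in the analysis, and include a common reference RNA in every batch for ratio-based comparison.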